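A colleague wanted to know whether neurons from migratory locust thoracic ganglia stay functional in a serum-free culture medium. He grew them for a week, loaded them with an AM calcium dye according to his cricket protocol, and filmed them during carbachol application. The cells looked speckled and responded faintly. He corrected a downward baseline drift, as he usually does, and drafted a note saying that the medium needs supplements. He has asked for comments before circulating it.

The recordings cannot yet support a verdict on the medium. In culture, locust neurons rapidly clear several common AM indicators from the cytosol. Dye held in compartments gives speckles that do not track cytosolic calcium, while expelled dye gives a sinking baseline. Both make healthy cells look unresponsive, and flattening the baseline recovers nothing.

He should repeat the work with Cal-520 AM. The cells need a 10-minute wash in L15 with 10 mM HEPES at pH 7.3, followed by 90 minutes at 30 °C in the same medium with 8 µM dye. He should then apply 5 µM calcimycin, at the outset in some dishes and at the session's end in others. Since this ionophore needs no receptors, a poor response sends him back to the loading. Only with diffuse fluorescence and strong ionophore responses at both times should he read faint carbachol responses as biology.

The reports of dye failure are qualitative, and Cal-520's record comes from antennal lobe cultures, so these checks are also his evidence that it suits thoracic neurons.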